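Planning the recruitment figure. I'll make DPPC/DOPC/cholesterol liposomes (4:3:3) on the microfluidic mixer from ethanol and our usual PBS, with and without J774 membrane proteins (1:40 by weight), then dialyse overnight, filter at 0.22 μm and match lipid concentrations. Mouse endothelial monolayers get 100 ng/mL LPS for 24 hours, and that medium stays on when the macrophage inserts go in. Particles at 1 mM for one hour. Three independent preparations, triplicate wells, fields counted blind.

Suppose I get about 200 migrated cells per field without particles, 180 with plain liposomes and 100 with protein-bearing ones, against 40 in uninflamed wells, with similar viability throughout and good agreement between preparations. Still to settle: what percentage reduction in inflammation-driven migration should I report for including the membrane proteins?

From the macrophage's side, the assay begins with a transfer into medium holding the original LPS and a day's worth of endothelial chemokines. It starts signalling through TLR4 within minutes and remains stimulated throughout the hour with particles and its passage across the insert. The endothelium never has its stimulus withdrawn either, so you are still measuring an inflamed system when you count.

Could that macrophage notice extra endotoxin brought in by the protein preparation? Membrane extraction, ordinary PBS and overnight dialysis offer chances for contamination, and a 0.22 μm filter won't remove it. However, the cell is already in 100 ng/mL LPS, at or near saturation for most of its responses. Contamination would need to add tens of ng/mL or more to matter, whereas reasonably clean preparations would probably add around 1 ng/mL or less, as a rough estimate. It is an unlikely explanation for a large difference that repeats across preparations.

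The macrophage also meets a lot of lipid, which might slow it regardless of protein. Your plain liposomes measure that effect, and it is small, at 200 versus 180 cells, with similar viability. They are therefore the right reference for what the proteins add.

Subtracting the uninflamed baseline leaves 140 inflammation-driven cells per field with plain liposomes and 60 with protein-bearing ones. Report a reduction of about 57% (80/140) relative to plain liposomes, calculated within each preparation to give its uncertainty. State that you subtracted the shared baseline of 40, since the reduction in total migration is 44%.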